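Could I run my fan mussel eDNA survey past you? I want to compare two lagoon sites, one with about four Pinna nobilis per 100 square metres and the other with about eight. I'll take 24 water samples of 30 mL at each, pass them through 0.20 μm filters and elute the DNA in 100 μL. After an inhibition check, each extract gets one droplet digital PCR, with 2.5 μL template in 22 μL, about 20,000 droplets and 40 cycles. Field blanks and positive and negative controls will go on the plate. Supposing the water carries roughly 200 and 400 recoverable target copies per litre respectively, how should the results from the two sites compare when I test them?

Let's count the molecules that reach a reaction. At 200 and 400 copies per litre, 30 mL contains about 6 and 12 copies. Taking 2.5 μL from 100 μL leaves 0.15 and 0.30 copies per reaction. Your 20,000 droplets, at roughly 0.85 nL each, cover about 17 of the 22 μL, so you will read around 0.12 and 0.23 copies per well.

That makes random sampling of molecules the dominant problem. About 89% and 79% of wells will be blank, and nearly all the others will contain one positive droplet. Across 24 samples, you should expect roughly three positive droplets from one site and six from the other. The Poisson standard deviation of that difference is about three, as large as the difference itself. Even one or two stray background droplets would matter. Extra cycles cannot recover absent templates, and your inhibition check and controls could all pass.

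The sites will most likely show no significant difference, despite the real twofold contrast. Power is only roughly 10–15%, and about one survey in five would give a tie or the reverse order. I would filter much more water: 2 L per sample would give roughly 8 and 15 copies per well, enough to separate the sites with 24 samples unless field patchiness is severe. Use larger or coarser filters if clogging requires it, elute in 50 μL, and increase the template volume if inhibition allows. If you meant 30 L, you would have roughly 115 and 230 copies per well, which is ample.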